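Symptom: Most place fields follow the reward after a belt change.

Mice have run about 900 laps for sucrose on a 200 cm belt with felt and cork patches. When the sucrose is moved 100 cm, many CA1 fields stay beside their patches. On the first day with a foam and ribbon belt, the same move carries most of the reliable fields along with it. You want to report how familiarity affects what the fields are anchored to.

Reporting this as a novelty effect could assign it the wrong cause. The foam belt is both unfamiliar and second in order, and a second environment with the same task can stay dominated by goal coding once it is well learned.

Remedy: Train with a fixed reward until the foam belt also reaches 900 laps. Then record 100 laps on each side of another half-belt move. For each cell reliable in both blocks, take the shorter distance around the belt between its peaks. If fixed-reward shifts fall to chance at 15 cm, count up to 15 cm as spatial, at least 85 cm as goal-referenced, and the rest as intermediate.

Compare each mouse with its recording from before it met the foam. A return toward those fractions favors novelty, while a lasting bias favors history. Keep the belts separate in the analysis, repeat the moves in felt-only controls, and counterbalance order in future mice.

Caution: Support for lasting bias is limited. Labs get different results, including only small increases in virtual reality, and nobody knows why. Let your own retest decide.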